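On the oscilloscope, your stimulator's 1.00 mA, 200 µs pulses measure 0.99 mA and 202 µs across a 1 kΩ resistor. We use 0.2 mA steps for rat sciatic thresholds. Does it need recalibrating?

No, it doesn't need recalibrating. Both readings are within 1% of the settings, which is comparable to the tolerance of a typical resistor and within the amplitude accuracy of most oscilloscopes. The 0.01 mA difference is also only a twentieth of your step size.

The steps themselves are what limit your precision. Rat sciatic motor thresholds with electrodes directly on the nerve can be around or below 0.2 mA, so if animals respond at the first or second step, bracket the threshold and refine it in 0.01 to 0.02 mA increments. Otherwise, note the readings and carry on.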